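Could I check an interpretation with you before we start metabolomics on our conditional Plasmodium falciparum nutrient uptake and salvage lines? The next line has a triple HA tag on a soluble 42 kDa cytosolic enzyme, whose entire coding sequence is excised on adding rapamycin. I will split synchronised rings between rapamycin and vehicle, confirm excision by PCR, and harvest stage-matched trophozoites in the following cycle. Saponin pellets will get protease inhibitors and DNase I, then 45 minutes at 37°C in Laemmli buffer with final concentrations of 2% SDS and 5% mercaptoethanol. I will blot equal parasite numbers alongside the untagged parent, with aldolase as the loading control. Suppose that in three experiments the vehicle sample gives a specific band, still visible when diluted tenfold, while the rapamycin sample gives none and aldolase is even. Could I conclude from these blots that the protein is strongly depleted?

An HA blot reports the tag, so the first issue is whether the enzyme could persist without it. That can happen when excision removes only the end of a gene and leaves an untagged fragment. Your line loses the entire coding sequence, so there is no such fragment to make. Protein inherited from before excision would still carry its tag, as would protein from parasites that escaped excision, and both would appear on the blot. The untagged parent establishes that the band is yours.

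Protein can also go missing during preparation. Incubating at 37°C is gentler than boiling, but 45 minutes in 2% SDS with 5% mercaptoethanol should readily dissolve and reduce a soluble 42 kDa enzyme. Protease inhibitors limit degradation, and DNase reduces the viscosity that causes uneven loading. More tellingly, the vehicle sample goes through the same treatment and gives a strong band. An artefact would have to remove nearly all the target from the rapamycin sample alone, three times over.

Could parasites weakened by the knockout leak their cytosol during saponin treatment? If so, they should also lose aldolase, another cytosolic enzyme, yet its signal is even from equal parasite numbers. That also argues against general proteolysis or a failed transfer. Matching trophozoites by stage deals with the remaining possibility that delayed parasites have simply not begun expressing the protein.

An empty lane means only that the amount is below detection, and your dilution tells you where that limit lies. Since a tenth of the vehicle sample remains visible under the same blotting conditions, the rapamycin sample should contain less than roughly a tenth as much. This reasoning does not require band intensity to be linear. It does leave room for a small residue, so it cannot establish complete absence of the enzyme or its activity.

Those blots would convince me. You can report strong depletion, by about 90% or more in trophozoites of the following cycle, and start the metabolomics at that stage with the protocol unchanged.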